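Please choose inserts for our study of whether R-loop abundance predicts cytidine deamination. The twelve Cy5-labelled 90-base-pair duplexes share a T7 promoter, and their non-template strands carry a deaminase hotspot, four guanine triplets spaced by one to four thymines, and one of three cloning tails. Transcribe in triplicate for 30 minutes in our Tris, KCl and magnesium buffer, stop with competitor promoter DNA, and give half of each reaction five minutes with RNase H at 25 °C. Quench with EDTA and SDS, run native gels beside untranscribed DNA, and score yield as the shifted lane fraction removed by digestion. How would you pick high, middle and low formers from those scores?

My score equals R-loop yield only if digestion returns every R-loop to the duplex position, and these sequences give me reason to doubt that. Four guanine triplets on a displaced strand can fold into a quadruplex in potassium. The transcript carries the same triplets, so it can also form a mixed quadruplex with that strand. RNase H cuts RNA paired with the template, but should spare RNA held in guanine quartets. A molecule could therefore lose its hybrid and remain shifted, and neither EDTA nor SDS would reliably unfold it. Some labs find this persistence after RNase H, while others do not.

That risk is uneven across my panel. Short thymine spacers generally give the most stable quadruplexes, so some of my best R-loop formers could score lowest. Five minutes at 25 °C might also leave ordinary hybrids partly digested. I cannot tell how large either effect will be, but triplicates would reproduce the bias faithfully. It matters because a persistently open molecule may be an excellent deaminase substrate, making a real relationship look absent.

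Other worries seem smaller. Free RNA is invisible because Cy5 is on the DNA, untranscribed lanes reveal pre-existing structures, and competitor promoter limits new hybrid formation during digestion. The tails may alter yield, but that is usable variation provided my groups do not simply sort by tail.

I will hold off choosing from the subtraction scores alone and tabulate total and residual shift separately from the same gels. Wherever substantial shift survives, I will repeat digestion with more enzyme for 30 minutes at 37 °C, beside a mock incubation. If it clears, I will use the corrected score, and if it persists, I will set that insert aside as unresolved. From the rest I will take the top two, the two nearest the middle of the range and the bottom two, calling an insert low only if it shows little shift before digestion.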